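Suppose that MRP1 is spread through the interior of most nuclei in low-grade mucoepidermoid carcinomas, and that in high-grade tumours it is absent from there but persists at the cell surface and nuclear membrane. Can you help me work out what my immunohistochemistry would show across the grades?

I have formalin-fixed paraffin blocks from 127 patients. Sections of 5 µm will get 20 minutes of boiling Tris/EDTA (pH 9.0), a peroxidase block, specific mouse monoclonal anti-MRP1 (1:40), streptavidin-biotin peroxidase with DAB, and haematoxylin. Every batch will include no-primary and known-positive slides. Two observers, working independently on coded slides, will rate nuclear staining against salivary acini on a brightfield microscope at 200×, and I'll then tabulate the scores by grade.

The main question is whether a stained nuclear envelope could pass for a stained interior. Tumour nuclei are roughly 7–10 µm across, so a 5 µm section cuts most of them open, leaving either an equatorial band of envelope or one cap. A typical 20× objective resolves roughly 0.7 µm laterally, with a depth of field of a few micrometres. A cap will therefore be superimposed on the nucleoplasm, but the centre and edge of a nucleus remain easy to separate.

If the DAB deposit on the envelope is roughly 0.3 µm thick, light crossing a cap passes through about that much product, whereas light grazing the edge passes through about 3 µm. Even after optical blurring, the rim should be several times darker than the centre. Protein throughout the nucleoplasm instead fills up to 5 µm of the light path and gives a solid brown profile. Erasing the grade difference would require most high-grade nuclei to look filled, whereas only a minority of grazing cuts should do so. Heavy DAB development could narrow the contrast, but would have to be severe to turn most rings into discs.

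Endogenous biotin is another possibility, because hot alkaline retrieval unmasks it and salivary ducts and oncocytic cells are rich in it. That signal is mainly granular and cytoplasmic, however, and would appear on no-primary sections of such tissue. It is unlikely to create a nuclear trend.

The slides should therefore show diffuse brown staining in most low-grade nuclei, and mostly blue nuclear interiors in high-grade tumours, with brown cell borders and thin nuclear rims. Nuclear scores should fall clearly from low to high grade. Intermediate tumours may lie between, although the premise does not fix their pattern. Observers should agree beforehand that nuclear positivity means staining of the interior, and record rim staining separately.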